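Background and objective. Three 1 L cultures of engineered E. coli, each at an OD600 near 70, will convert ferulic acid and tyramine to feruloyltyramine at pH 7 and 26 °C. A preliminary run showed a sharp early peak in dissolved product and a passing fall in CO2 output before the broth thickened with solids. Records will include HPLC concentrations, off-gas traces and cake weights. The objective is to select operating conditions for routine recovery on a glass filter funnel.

The solid forms among live cells and must be caught on a filter that passes them, so filterability decides success and the early peak needs no correction. Seeding would flatten that peak but is liable to cause clogging, with no gain in titer and no escape from the initial respiratory drop. All three cultures will therefore nucleate unseeded, receiving 5 mM/h ferulic acid with 10% excess tyramine.

The primary outcomes will be filtration time and recovery for equal volumes of fresh broth on 16–40 µm glass at constant vacuum. Precipitated product will be calculated as the whole-broth concentration, assayed after dissolution at pH 11, minus the supernatant concentration. Cakes will be washed with 40 mL of 2% HCl, dried and assayed for mass purity.

A CO2 drop that reverses within about five hours will be classed as expected. A persistent drop with substrate accumulation will be classed as metabolic failure.

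Because evidence against seeding is sparse, failed filtration will trigger a comparison of seeded and unseeded cultures on the same primary outcomes.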